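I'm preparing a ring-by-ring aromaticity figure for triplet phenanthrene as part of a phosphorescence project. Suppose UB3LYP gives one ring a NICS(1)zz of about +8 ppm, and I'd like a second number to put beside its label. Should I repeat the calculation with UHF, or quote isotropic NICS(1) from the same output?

**Best answer:** Most people would grab the isotropic value. It's worth checking, but indices from one calculation cannot validate that calculation's method. Choose UHF, with the same geometry and basis.

In vertical triplet naphthalene and anthracene, UB3LYP exceeds full π-space CASSCF by about 10–30 ppm, without that showing which is correct, and anthracene's borderline rings change label. For phenanthrene, this is a risk to check. Show both NICS(1)zz values. If their signs differ or either lies near zero, write "method-dependent" on that ring and get a third opinion from CASSCF if it's affordable.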